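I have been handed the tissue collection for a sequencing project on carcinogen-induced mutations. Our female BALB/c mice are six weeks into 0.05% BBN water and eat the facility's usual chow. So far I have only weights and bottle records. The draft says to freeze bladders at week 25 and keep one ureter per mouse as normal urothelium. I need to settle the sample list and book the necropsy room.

The strain and sex worry me, because that supposedly normal ureter could hold the tumor. BALB/c females on this dose and chow mostly get carcinoma of the renal pelvis or ureter. I should expect it in well over three quarters of evaluable mice by weeks 17–20, with bladder cancer in only a small minority.

Week 25 is therefore too late, since I could lose around a third before week 20. I will book week 17 and start checking for hunching and bloody urine now, alongside weight. If a mouse wastes while drinking normally, invasive upper tract cancer is my working diagnosis. If histology shows none, I will look elsewhere.

My list becomes two kidneys, two full-length ureters, and the bladder from each animal, even those found dead. I will section pelves and ureters regardless of appearance before choosing tissue for DNA. Normal urothelium must come from untreated mice, because even the tumor-free side carries mutations.

This pattern has little replication and can change with diet. I will record our chow, keep it unchanged, and treat the first necropsies as my pilot.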